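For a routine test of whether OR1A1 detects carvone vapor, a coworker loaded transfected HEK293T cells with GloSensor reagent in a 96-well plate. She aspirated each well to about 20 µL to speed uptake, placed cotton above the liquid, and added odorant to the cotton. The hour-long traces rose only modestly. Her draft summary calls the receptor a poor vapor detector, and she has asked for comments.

The summary is premature, because the aspiration may have cost her most of the response. A shorter diffusion path sounds helpful, yet wells at 20 µL can be expected to peak at something like a third of their 50 µL level. The cells may be drying, osmotically stressed or short of substrate.

She should repeat the run with a measured 50 µL in each well. After 20 minutes of equilibration with the cotton in place, she can apply 150 µL of 100 µM carvone to it and read every five seconds for an hour. Forskolin on the cotton of control wells will reveal any liquid transfer.

The size of the penalty is uncertain for her receptor, so she should also include volumes from 20 µL upward in 10 µL steps, stopping short of the cotton. She should subtract volume-matched unstimulated traces, set the 50 µL peak to 100%, and compare at least three independent runs. If equal final concentrations of directly added forskolin also give less light in shallow wells, the cells or reporter are the likely cause.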